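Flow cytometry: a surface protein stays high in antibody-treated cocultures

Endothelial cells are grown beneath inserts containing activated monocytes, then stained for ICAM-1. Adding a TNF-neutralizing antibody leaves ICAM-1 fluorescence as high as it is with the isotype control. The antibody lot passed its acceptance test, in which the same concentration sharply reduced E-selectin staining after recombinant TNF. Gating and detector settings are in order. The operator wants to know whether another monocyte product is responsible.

Possible cause: Two proteins induced by TNF need not plateau at the same dose. The fraction left unneutralized may be too small to sustain E-selectin yet sufficient for maximal ICAM-1. The acceptance test cannot exclude this, and the order of sensitivity must be checked in your cells.

Remedy: Qualify the antibody on ICAM-1.

1. Stain for both proteins across serial TNF dilutions at the assay's harvest time, extending down to unstimulated ICAM-1 levels.
2. Select a TNF challenge that gives full ICAM-1 induction and at least matches likely coculture exposure.
3. Increase the antibody until ICAM-1 fluorescence approaches its resting value without loss of viability.
4. Stain untreated, cocultured and TNF-challenged cells, each with this antibody dose or matched isotype.
5. Confirm by silencing TNF in the monocytes and measuring cellular and secreted protein. Incomplete silencing can also leave ICAM-1 saturated.

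Interpretation: Persistent coculture staining points to another signal when the recombinant TNF control shows ICAM-1 suppressed. If that control fails or was omitted, record "neutralization unverified, TNF not excluded."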